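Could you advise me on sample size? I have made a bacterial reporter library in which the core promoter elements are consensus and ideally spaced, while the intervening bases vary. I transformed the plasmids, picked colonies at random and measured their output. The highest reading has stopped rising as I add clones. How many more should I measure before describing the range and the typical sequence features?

Additional picking cannot reveal promoters that prevent colony formation. Designs like yours can lose most variants, even with translation turned down, leaving an artificial plateau and an excess of motifs that restrain transcription.

Test your own system, as generality is uncertain. Assemble your library in replicate alongside a poorly spaced version and a promoterless version, using identical DNA amounts and cells. Divide your colony yield by theirs, and compare motif frequencies across several dozen clones apiece. If yield drops and composition shifts, report your maximum as a lower bound. If both match, use ordinary sampling statistics.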